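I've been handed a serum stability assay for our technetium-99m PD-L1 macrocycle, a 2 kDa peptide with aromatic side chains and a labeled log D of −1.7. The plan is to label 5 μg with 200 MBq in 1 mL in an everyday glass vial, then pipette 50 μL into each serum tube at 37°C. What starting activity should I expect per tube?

Dispensing by volume assumes that a very dilute compound all stays in the liquid. Walls can defeat that assumption by making many loose contacts at once. Indocyanine green in fine plastic tubing can image as a ring, probably because the dye settles onto the tube itself.

If my tracer lines its vial that way, each aliquot will fall short of the nominal 10 MBq, and late samples may be too faint to analyze.

I'll allow for under 2 MBq. On limited evidence, plain glass can take over 80% of such a small preparation, since even hydrophilic complexes have adhesive regions. I'll switch to silanized glass with 15 μg and 740–1110 MBq, using only what I need. That gives 100–150 GBq/μmol, which could also serve for later imaging, because tumor uptake can be best with moderate carrier. Before setting the aliquot volume, I'll assay the withdrawn solution and the empty vial to establish actual recovery.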